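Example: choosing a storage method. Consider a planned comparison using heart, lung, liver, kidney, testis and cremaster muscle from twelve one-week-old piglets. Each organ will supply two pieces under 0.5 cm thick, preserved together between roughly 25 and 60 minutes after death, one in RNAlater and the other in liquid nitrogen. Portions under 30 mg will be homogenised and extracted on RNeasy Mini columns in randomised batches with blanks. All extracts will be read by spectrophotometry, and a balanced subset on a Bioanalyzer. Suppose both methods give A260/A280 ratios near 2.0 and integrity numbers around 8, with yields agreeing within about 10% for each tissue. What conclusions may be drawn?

The interval between death and preservation deserves consideration first, because RNA could decay before either method takes effect. To distort the comparison, the delay would have to differ between methods or damage both pieces enough to conceal a difference. Neither applies here. Paired pieces are preserved together, and integrity numbers around 8 show that the RNA remains largely intact. That is plausible, since bulk RNA in these tissues degrades slowly during the first hour. Some short-lived or stress-responsive transcripts may change, but with little effect on total yield or integrity.

A second possibility is that RNAlater penetrates too slowly to protect the centre of each piece. Pieces under 0.5 cm are within the usual limit, however, and appreciable failure would appear as lower integrity than in the frozen partners. Heart and cremaster may also give modest yields on standard RNeasy Mini columns because their contractile proteins and connective tissue hinder extraction. That could affect comparisons between organs, but the methods are compared within each tissue, where they agree to about 10%.

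It is reasonable to conclude that RNAlater and liquid nitrogen give comparable yields of good-quality total RNA from these six piglet tissues when preserved within about an hour of death. Purity by A260/A280 is supported for all extracts, and integrity for the balanced subset, at a level suitable for routine RT-qPCR and most RNA sequencing. The choice can therefore rest on cost and convenience, with RNAlater a practical substitute where liquid nitrogen is awkward. The conclusion applies to the storage conditions tested and does not establish identical abundance of every transcript.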